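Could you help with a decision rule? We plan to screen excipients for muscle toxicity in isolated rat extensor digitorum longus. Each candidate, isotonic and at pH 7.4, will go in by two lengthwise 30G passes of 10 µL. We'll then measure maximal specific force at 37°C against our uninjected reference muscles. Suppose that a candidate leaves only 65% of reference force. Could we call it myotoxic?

Osmotic or acid injury would be most people's first thought, but your solutions are matched for tonicity and pH. My concern is that your comparison bundles a substance together with the wound that delivers it. Such wounds are easily dismissed as tiny, yet when a tissue's working parts are long, nicking each in one place may take a large share of them out of service.

Your needle runs along a muscle whose fibers are short relative to its length and set at a slight angle, so it probably meets fresh ones all the way. Your reference muscles escape this. Every candidate will therefore look more harmful than it is, and you could discard perfectly good excipients.

So 65% would not establish toxicity. Those two passes, with nothing injected, leave about 70% of maximal force, and the result is much the same with 20 µL of saline. Even tolerated solutions can leave only 60–65%. These values come from little data, so don't adopt them as cutoffs.

Set up untreated, needle-only and vehicle groups with the same handling time, and read force at 100–200 Hz, since lower frequencies can hide the deficit. Untreated muscles should reach your usual force, with the other two groups close together beneath them. If vehicle falls well below needle-only, examine that solution and its volume. Keep the passes constant, and flag a candidate when it leaves muscles reliably weaker than vehicle does.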